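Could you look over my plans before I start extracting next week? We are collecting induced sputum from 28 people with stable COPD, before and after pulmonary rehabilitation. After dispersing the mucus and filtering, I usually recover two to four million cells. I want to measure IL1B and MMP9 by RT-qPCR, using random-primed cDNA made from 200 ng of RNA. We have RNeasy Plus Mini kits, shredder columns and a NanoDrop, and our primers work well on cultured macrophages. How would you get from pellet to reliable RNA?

The usual approach is to lyse and shred the pellet like your macrophages, but that can leave substantial bacterial DNA in sputum RNA. Tough bacteria probably survive the buffer, and the gDNA eliminator removes only released DNA. Your NanoDrop counts the leftovers as RNA, so you would add less than 200 ng, however specific your primers are. DNase is a poor rescue, because clearance can take several rounds that degrade RNA and raise Ct values. Break the bacteria first.

1. Divide the cells into aliquots of about one million. Larger loads need separate validation.
2. Add 350–600 µL of Buffer RLT Plus, allowing for liquid that the beads will retain.
3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the decisive step, and 3 mm glass beads leave some DNA behind.
4. Centrifuge at 12,000 × g for 1 minute.
5. Load the supernatant onto the gDNA eliminator column and purify RNA from the flow-through without DNase. Keep this kit, since beads with TRIzol, Direct-zol or TriPep can still leave you needing repeated digestion. For degraded samples, consider the total RNA variant, which retains fragments under 200 nucleotides.
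6. Process a few split samples with and without beads, because the supporting evidence is limited. Run universal bacterial PCR on RNA that has not been reverse transcribed, and look for the band to disappear with beads. Test the polymerase without template first, as some enzymes contain bacterial DNA.
7. Assess integrity by amplifying about 75 and 400 bp of one human housekeeping transcript. Calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, a larger gap means more degradation. RNA integrity numbers are confounded by the bacterial RNA that remains.

If you later collect heavily infected sputum during exacerbations, validate the procedure again.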